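A positive stem does not make a citrus scion susceptible

When screening citrus and its relatives for resistance to Candidatus Liberibacter asiaticus (CLas), it is unsafe to read a qPCR-positive scion stem as systemic infection. In Oceanian citrus on infected rootstock, stems can test positive even at the shoot tip while leaves stay negative, forced regrowth is negative, and budwood does not transmit. Tip signals are usually weak but can approach susceptible-control levels, although that extreme rests on very few plants.

Base the call on leaves, regrowth and budwood transmission, which clearly separate these scions from susceptible sweet orange. Include sweet orange controls and confirm rootstock infection. Extract 0.5 g of midribs or 0.3 g of bark separately, and run 16S qPCR on 100 ng of DNA. Score Ct values up to 34 as positive, between 34 and 36 as suspect, and above 36 as negative. Monitor leaves for 24 months.

To index budwood, graft two 3–5 cm apical pieces onto healthy sweet orange. Tip-prune recipients at three months, and test 4–6 leaves at 12 and 24 months. Force regrowth last, because it removes the canopy: cut the original scion to 5 cm above the union and test 5–10 new leaves after 30 days. Where practical, add psyllid acquisition tests or leaf tests on rooted cuttings, though cuttings from declining plants often fail to root.

CLas moves with phloem sap, and qPCR detects DNA from both live and dead cells. One possible explanation for the mismatch is that bacteria arrive from the rootstock and die in the scion. Alternatively, live bacteria may persist in stem patches of a partly resistant plant. The tests distinguish these scions from susceptible ones either way, but do not prove immunity or that a plant could never be a source of infection.

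To check a positive stem in your own material, retest it alongside midribs and young flush from the same shoot, with susceptible and uninfected controls. Reproducibly positive leaves rule out full resistance, whereas a stem-only signal calls for indexing and regrowth.

The mismatch occurs in several Oceanian genotypes grown in the greenhouse on infected Rangpur lime, reaching the tip in some hybrids. In sweet orange, positive stems do agree with leaf infection and transmission. Other rootstocks, other CLas strains, and psyllid-inoculated or field trees are untested, so treat a stem-only positive there as unresolved.

By default, keep the plant with a stem-only positive, and classify it from leaves, forced regrowth and transmission.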